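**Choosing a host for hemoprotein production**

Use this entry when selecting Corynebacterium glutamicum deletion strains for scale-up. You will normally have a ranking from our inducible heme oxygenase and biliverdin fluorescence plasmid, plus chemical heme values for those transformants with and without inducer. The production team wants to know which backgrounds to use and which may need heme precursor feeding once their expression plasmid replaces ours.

1. **Treat the ranking as provisional.** Our sensor consumes heme and may leak without inducer. A strain that looks deficient in every existing measurement could be heme-rich without it, so you could discard a good host or feed it needlessly.
2. **Regrow candidates and parent without the sensor.** This is the essential step, because production strains will lack it. Include dim candidates, and run induced and uninduced transformants alongside. Match medium, heme supply and harvest time for comparability.
3. **Assay heme chemically per unit biomass.** Calculate R = candidate/parent. Only sensor-free R describes the background itself.
4. **Calculate log R(with sensor) − log R(without).** A confidence interval from biological replicates that excludes zero flags a construct-dependent effect. Blot uninduced cells for tagged oxygenase to check leakage.
5. **Confirm by pyridine hemochrome and porphyrin fluorescence.** Subtract an unheated fluorescence blank, because protoporphyrin inflates readings. Defer strains with conflicting results.
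6. **Choose hosts and feeding tests from sensor-free values.** Evidence on reversals is sparse, and no correction factor exists, so check each candidate directly.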